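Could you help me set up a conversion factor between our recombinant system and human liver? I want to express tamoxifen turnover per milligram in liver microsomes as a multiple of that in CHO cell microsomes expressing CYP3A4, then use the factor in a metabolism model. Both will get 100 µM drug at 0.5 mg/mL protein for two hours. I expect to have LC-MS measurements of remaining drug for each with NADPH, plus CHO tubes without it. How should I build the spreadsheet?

Add liver tubes without NADPH before building anything, because your numerator could otherwise consist entirely of drug that was never metabolized. Under these conditions, about half the tamoxifen disappears from liver microsomes with no cofactor, while CHO microsomes lose far less. Subtracting the CHO baseline would credit that gap to liver enzymes and carry it into every model prediction.

Run both preparations with and without NADPH, in replicate, beside a microsome-free blank. This pairing is used in practice, although it has not been benchmarked against a common control. For each preparation, calculate:

Percent depleted = 100 × (drug without NADPH − drug with NADPH) / drug added.

Convert to amount per milligram per minute only where depletion is linear with time. Enter measured concentrations beside nominal ones, since the drug still goes missing.

If either difference falls within replicate scatter, mark it unresolved and measure metabolites against authentic standards. Subtract each preparation's control, treat totals as lower bounds, and check product recovery before comparing them. Leave the conversion factor empty, even in draft models, until both turnovers are resolved against their own controls.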